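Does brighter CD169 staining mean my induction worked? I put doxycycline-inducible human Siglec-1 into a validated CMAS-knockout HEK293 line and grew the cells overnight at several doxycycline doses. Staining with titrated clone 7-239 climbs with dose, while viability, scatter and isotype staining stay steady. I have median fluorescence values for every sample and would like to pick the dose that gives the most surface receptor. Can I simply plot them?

**Best answer:** Staining with 7-239 reflects both how much Siglec-1 is present and how much of it is accessible. These come apart when sialic acids on the same cell engage the receptor and hinder the antibody. That is why ordinary sialylated cells can get brighter after neuraminidase without gaining receptor, and why such comparisons call for the less affected clone 7D2 as an abundance reference.

Your host line lacks CMAS, however. That enzyme makes CMP-sialic acid, the donor that sialyltransferases need, so your cells do not sialylate their surface glycans at any doxycycline dose. There is no sialic acid mask for the treatment to lift, and you can read the rise as increased surface expression.

So yes, go ahead and plot them. Take the median of live singlets, subtract the matching background, and graph the result against dose, keeping cytometer settings constant. Choose the lowest dose that reproducibly reaches the top of the curve. Neither an enzyme treatment nor a second clone is needed for this decision.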